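Plant breeders reasonably expect a protective gene to improve a plant's overall disease rating. But a gene can greatly reduce virus levels and yellowing while leaving the leaves curled. The stubborn symptom holds the rating up, and much of the protection goes unrecorded.

Psychologists meet something similar when adults search for rewards after a demonstration. Hiding the demonstration leads a minority, for reasons unknown, to copy every choice, failures included. Averaged with everyone else, their faithful recall resembles general forgetfulness. Both summaries blur a strong effect by blending things that respond differently.

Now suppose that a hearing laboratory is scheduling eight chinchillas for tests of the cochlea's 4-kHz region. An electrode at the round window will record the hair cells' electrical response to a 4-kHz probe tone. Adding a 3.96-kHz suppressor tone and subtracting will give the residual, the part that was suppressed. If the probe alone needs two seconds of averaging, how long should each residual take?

Here the blended items are currents from individual cells, and they go beyond diluting one another. Where the probe's vibration peaks, which is where this suppressor acts, neighboring currents are out of step and mostly cancel. The residual is about 18 decibels below the probe-alone response, so a two-second schedule risks recording mainly noise. Equal clarity takes about 125 times longer, or four minutes per condition.

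Symptoms and people can be tallied separately, but this recording cannot be unmixed. The saving comes from spacing the tones about an octave apart, which selects currents that keep step. The residual is then roughly 8 decibels down, needing about 26 seconds per condition. Since it reflects the suppressor's location, the laboratory should hold the suppressor at 4 kHz, lower the probe to about 2 kHz, and confirm the timing in a pilot.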